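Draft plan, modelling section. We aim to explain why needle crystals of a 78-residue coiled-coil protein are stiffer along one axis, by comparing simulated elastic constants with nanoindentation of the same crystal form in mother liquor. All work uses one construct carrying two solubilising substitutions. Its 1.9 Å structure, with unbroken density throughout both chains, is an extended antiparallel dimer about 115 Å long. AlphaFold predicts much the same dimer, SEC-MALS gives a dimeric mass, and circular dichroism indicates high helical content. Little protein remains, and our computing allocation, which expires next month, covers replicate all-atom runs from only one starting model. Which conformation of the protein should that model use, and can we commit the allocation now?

The quantity to be explained is the directional stiffness of a crystal, and the indentation uses the same crystal form as the 1.9 Å structure. The model therefore needs whatever conformation and contacts exist in that lattice.

Crystallisation concentrates a protein as well as ordering it, and can favour an extended, domain-swapped dimer over a folded-back hairpin. A dimeric mass and high helicity would not distinguish those arrangements in solution, and AlphaFold is not independent proof. However, unbroken density through both chains leaves little room for mistaken connectivity in the crystal. Even if the protein folds differently in solution, the indenter presses on the crystallised form.

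The two solubilising substitutions could also alter helix preference or packing. That would matter for claims about the wild type, but every measurement here uses the same construct, so the model should simply retain them. Spending the remaining protein on solution shape would not change the choice.

Mother liquor keeps the crystal hydrated, but it also screens charges and can supply ions that bridge neighbouring molecules. Those contacts may carry much of the load across the dimers, so pure water would be a poor substitute. The liquid also flows through the pores under indentation, far more slowly than a simulation can follow. I expect that to complicate absolute moduli more than the identity of the stiff axis, and it does not favour another conformation.

If the diffraction data were collected cold, cooling and cryoprotectant may have shifted the cell slightly. Equilibration at the indentation temperature should relax that, and it is unlikely to have created a 115 Å dimer. Periodic boundaries suppress defects and long bending motions, which again mainly affects absolute stiffness.

I would commit the allocation now to the extended antiparallel crystallographic dimer, with both substitutions, expanded by crystal symmetry into a periodic supercell with solvent approximating the mother liquor. My one check would be that the cell dimensions and lattice contacts hold during initial equilibration, before the replicates are strained. I am very sure that this is the right starting conformation, though less sure that the calculated constants will match the measurements numerically.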